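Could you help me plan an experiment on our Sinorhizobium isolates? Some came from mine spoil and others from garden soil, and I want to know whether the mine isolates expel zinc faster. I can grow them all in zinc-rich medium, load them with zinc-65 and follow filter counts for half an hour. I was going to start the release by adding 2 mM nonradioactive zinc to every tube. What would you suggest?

Using one strong chase for everything is customary, but it could overload your sensitive isolates and slow their label loss, exaggerating the mine isolates' advantage.

First find the zinc concentration that halves each isolate's growth. Start near a tenth of that, keeping zinc far above the tracer, and test several doses, including one that all tolerate. Measure total cellular zinc by ICP-MS before and after each chase. Where release slows as zinc soars, go lower, and do not infer reduced total export. Evidence across species is lacking, so trust your own dose series.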